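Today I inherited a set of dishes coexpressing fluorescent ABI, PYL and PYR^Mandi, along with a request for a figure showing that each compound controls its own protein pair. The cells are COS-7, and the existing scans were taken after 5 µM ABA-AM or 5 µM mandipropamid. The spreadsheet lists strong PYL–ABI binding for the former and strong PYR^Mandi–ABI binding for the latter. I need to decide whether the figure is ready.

I still need the two crossed combinations. Engineering PYR^Mandi did not fully remove its ABA response, so I expect weak ABI binding at 5 µM ABA-AM, even with PYL competing. Mandipropamid should leave PYL silent. I will compare both crossed pairs with unlinked fluorophores, then dilute ABA-AM stepwise while following both receptors. Near 200 nM, the leak should drop under 10% and PYL should still work. Support for that dose is slim, so I will confirm it here and put all four combinations in the figure.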